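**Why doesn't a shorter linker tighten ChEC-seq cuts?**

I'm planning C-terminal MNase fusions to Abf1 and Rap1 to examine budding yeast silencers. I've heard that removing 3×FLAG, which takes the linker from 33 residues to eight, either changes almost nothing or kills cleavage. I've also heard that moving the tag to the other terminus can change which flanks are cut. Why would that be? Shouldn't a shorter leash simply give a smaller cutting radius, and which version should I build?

What you heard is right, but the behavior is better established than its cause. Abf1 cuts both flanks with either linker. Rap1 cuts both flanks and within its motif, but only with the long one. The warning that short fusions can fail outright comes from bench experience.

A failed fusion may be unable to bring MNase to the DNA, or it may be unstable or inactive. Nor is this purely a change of length, because removing FLAG also removes a charged segment, so composition could matter. Similarly, a factor can cut one flank with a C-terminal tag and both with an N-terminal tag. Geometry is a possible reason, but the N-terminal version is plasmid-expressed, so expression could be responsible.

Here is how to proceed.

1. Use the long linker unless something requires the short one.
2. If something does, put both versions and free MNase through a calcium time course and inspect the DNA on agarose. Blot for the factor or MNase, since the short version has no FLAG. Rebuild an absent or degraded fusion, and go back to the long linker if an intact one won't cut.
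3. For mapping, expose permeabilized cells to 2 mM calcium at 30°C and call sites at about 30 seconds. Confirm any late, poor-motif peaks by other means.
4. Line up strong motif matches (p < 0.001) from across the genome by strand, and average fragment ends per base over 100 bp.
5. Multiply by genome size over mapped fragments, and subtract free nuclear MNase normalized the same way.
6. Compare flanks. One-sided cutting shows orientation, while symmetry leaves it open. Tagging the other end is the first thing to try, particularly if that end lies nearer DNA, though it may not help.

For your silencers, build both fusions with 33 residues.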